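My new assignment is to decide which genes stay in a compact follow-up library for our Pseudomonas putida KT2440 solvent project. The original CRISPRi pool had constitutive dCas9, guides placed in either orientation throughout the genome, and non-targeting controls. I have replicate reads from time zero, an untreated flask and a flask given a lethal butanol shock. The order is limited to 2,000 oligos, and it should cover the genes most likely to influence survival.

The usual approach is to rank genes by their coding-strand guides and reorder the strongest ones. That would probably erase the ribosome from this project. Under constitutive dCas9, strong ribosomal guides are lost before the shock, and any I reordered would be lost again. Template-strand guides repress gently enough to persist, yet still affect such dosage-sensitive genes. I need to evaluate them as weak alleles.

I will start by tagging each guide's strand, with no averaging between strands. Only non-targeting guides go into my null, since active template-strand guides would bias it.

From frequencies, I will get baseline fitness as log2(untreated/time zero) and response as log2(butanol/untreated). My count threshold goes where replicates begin to disagree. Genes with two or more coding-strand guides above it in the untreated flask get scored from those. Essential genes whose strong guides have vanished get a flagged template-strand score.

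For each gene, I will compute Z = (gene mean − null mean)/null standard deviation, and run a Mann-Whitney test against the null guides, adjusted for multiple testing.

Next I will plot template-strand guides by function so that the inactive majority cannot bury a shift. I predict that translation moves toward tolerance, while wall synthesis and replication may move toward sensitivity. I am extrapolating from antibiotics in another species, so I need to measure the effect here. A flat gene may simply be insufficiently repressed.

Enriched guides with a modest baseline cost are more believable as knockdowns, but extra doublings in the untreated flask can also flatter slow growers. I will request absolute colony counts on a few inducible strains, set to about 50–90% of unstressed control fitness, ideally targeting genes last in their operons.

The order will then contain controls, strong guides for ordinary hits, and the original template-strand guides for the dosage-sensitive hits.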